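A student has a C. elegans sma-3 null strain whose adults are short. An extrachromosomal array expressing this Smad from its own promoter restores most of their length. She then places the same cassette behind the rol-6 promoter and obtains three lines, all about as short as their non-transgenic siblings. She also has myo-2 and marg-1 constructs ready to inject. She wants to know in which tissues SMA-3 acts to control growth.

**1. Can she exclude the hypodermis?**

No. The collagen promoters rol-6 and dpy-7 can work well enough there to rescue a collagen mutant, yet give no Smad rescue alone. Their cycling with molts may leave the Smad scarce when it is needed, although that explanation is untested.

**2. What should she inject next?**

She should drive sma-3 with elt-3, expecting perhaps a little under half the native-promoter gain. She should also inject the two pharyngeal constructs together, with and without her rol-6 construct. A driver that fails alone can add substantial length in combination, which suggests that its tissue contributes. Promoter results differ among labs, so she should check the ranking with one cassette and one allele.

**3. How should she score rescue?**

For several lines per mix, she should calculate 100 × (transgenic mean length / sibling mean length − 1) and compare it with native-promoter rescue. She should measure 96 hours after egg laying at 20°C and again around 120 hours, because rescued worms mature sooner and inflate early estimates.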